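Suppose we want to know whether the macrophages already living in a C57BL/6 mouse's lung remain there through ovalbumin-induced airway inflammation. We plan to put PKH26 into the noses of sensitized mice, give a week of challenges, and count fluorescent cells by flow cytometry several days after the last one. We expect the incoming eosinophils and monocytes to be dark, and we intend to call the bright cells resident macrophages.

Now, dark eosinophils tell you about eosinophils. In BALB/c mice given house dust mite over two weeks, monocytes and granulocytes remain essentially unlabeled, yet cells in the CD11b-positive dendritic cell gate become positive for a time during the challenges. Look only before and afterward, and you can miss it. We have a different strain and allergen, so take that as our reason to check.

First, harvest early to get separate alveolar and interstitial baselines. In the dust mite model, 75 µl of 13 µM dye, given 18 hours before the first exposure, labels roughly four fifths of each. Interstitial labeling is therefore no sign of failure.

Second, set up three groups: ovalbumin with dye, time-matched saline with dye, and ovalbumin alone. Sample them around the second challenge and again around the last. Those times are educated choices, and three or four mice per group may miss a faint signal, so don't let one negative day reassure you.

Third, leave the dye channel closed while you gate monocytes, granulocytes, dendritic cells and both macrophage populations. Dendritic cells and interstitial macrophages share CD11c, CD11b and MHCII. A workable divider is CD68, low in the former and high in the latter.

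Fourth, set positivity from the ovalbumin-only mice and measure the dendritic cell signal. If you find one, try stricter gates using CD64 and MerTK, and see that your macrophage findings survive. A signal those gates remove suggests macrophage spillover, while one present in undyed animals suggests autofluorescence.

Finally, give labeled counts alongside fractions, since inflammation changes population sizes. Remember that a falling fraction can mean either new arrivals or diluted dye.

So we will add the two harvests, keep dendritic cells out by their markers, and compare each macrophage compartment with its own starting value.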